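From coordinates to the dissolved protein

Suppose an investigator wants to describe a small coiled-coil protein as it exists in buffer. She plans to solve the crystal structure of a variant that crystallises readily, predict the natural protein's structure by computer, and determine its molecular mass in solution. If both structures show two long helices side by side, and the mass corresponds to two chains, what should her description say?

Measure the natural protein's length and thickness by small-angle X-ray scattering before describing it as extended, and check which sequence supplied each piece of evidence. Rods and hairpins can weigh the same. In the human TEX12 helical core, mutant crystals and AlphaFold2 multimer match the wild type's chain count yet exaggerate its length as much as twofold. How widely this applies is unsettled.

Obtain length from the distance distribution's maximum dimension, and thickness from the cross-sectional radius (roughly 8–9 Å for two helices, 10–14 Å for four). Accept the rod if both values and the full curve fit. If the particle is short and thick, fit folded-back models.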